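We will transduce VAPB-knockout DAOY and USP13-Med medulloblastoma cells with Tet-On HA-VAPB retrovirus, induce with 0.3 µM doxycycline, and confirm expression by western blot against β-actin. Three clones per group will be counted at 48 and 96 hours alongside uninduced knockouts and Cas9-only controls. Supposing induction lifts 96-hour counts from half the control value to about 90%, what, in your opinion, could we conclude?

The informative comparison is each knockout clone with and without induction. Both cultures share the same off-target edits, integration sites and clonal history, so those cannot by themselves explain a recovery.

The cultures also differ in doxycycline exposure, so could the drug be changing growth on its own? To explain this result, it would have to raise cell numbers 1.8-fold in four days. A dose of 0.3 µM is only about 0.15 µg/ml, well below the roughly 1 µg/ml and upward at which inhibition of mitochondrial translation usually becomes a concern. That effect also tends to slow growth, which would make a rescue look smaller. Doxycycline is therefore not a credible explanation for this increase.

Going from 50% to 90% of the control count recovers about four-fifths of the deficit. The small remaining gap is unsurprising, since the protein takes time to accumulate and may not match its native level. Counts reflect the balance of division and death, so the result describes net growth.

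Provided the blot confirms induction and the recovery is consistent across the three clones of each line, you can conclude that the growth defect is largely due to loss of VAPB and is reversible. HA-VAPB is functional in this assay, and VAPB supports the growth of both DAOY and USP13-Med cells in culture.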